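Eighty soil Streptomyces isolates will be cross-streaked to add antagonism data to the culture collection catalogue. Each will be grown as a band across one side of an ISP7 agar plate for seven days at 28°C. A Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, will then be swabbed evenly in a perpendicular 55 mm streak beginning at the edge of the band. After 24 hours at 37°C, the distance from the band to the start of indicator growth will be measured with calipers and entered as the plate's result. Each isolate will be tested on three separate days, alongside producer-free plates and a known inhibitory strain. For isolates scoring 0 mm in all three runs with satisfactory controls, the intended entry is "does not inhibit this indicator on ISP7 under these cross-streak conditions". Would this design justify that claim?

The proposed wording already confines the claim to one indicator, medium and method. It is therefore no objection that an isolate might make antibiotics on another agar, or compounds that cannot cross the Klebsiella outer membrane. Producer-free plates establish that the indicator grows on ISP7, and the known inhibitor shows that antagonism can be detected. Seven days also allows a small molecule to diffuse a centimetre or two, well within reach of calipers.

The remaining question is whether 0 mm means that growth was unaffected. A 0.5 McFarland suspension contains about 150 million cells per millilitre, so a swab depositing several microlitres leaves around a million along the streak, or some twenty thousand per millimetre. An isolate that killed 99% of those nearby would still leave hundreds per millimetre to form visible growth at the band. Similarly, Klebsiella growing at half its normal rate could produce a thin film within 24 hours. Both plates could score zero despite substantial inhibition.

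The measurement also ignores everything beyond the first growth. A few tolerant colonies touching the band, followed by a sparse or clear stretch, would receive the same entry as 55 mm of dense growth. Three runs protect against an accident of swabbing, but reproducible partial inhibition would give three zeros, and a control strain that clears the agar completely would not expose the problem. The catalogue would then describe visibly antagonistic isolates as inactive, discouraging anyone from testing them again.

Most zeros will probably be true negatives, but the recorded distance cannot identify the exceptions, so the design does not quite justify the claim. The culturing can proceed unchanged, provided that each whole streak is also compared with that day's producer-free plate and recorded as normal, thinned or interrupted. The intended entry should be reserved for isolates whose streaks resemble the control along their full length in all three runs.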